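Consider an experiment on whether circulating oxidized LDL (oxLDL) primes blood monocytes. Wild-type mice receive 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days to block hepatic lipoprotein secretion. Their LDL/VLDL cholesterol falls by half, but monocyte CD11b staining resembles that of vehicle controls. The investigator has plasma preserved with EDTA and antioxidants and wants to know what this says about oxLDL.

Cholesterol cannot establish that oxLDL fell, because mice keep oxidizing their remaining LDL. Relative to vehicle, total oxLDL ≈ LDL concentration × oxidation per unit. Oxidation per unit can nearly double, giving 0.5 × 2 = 1, or unchanged exposure.

Evidence for this offset is limited, so check directly. Assay equal plasma volumes with E06, an antibody against oxidized phospholipids, and require a fall per mL exceeding assay and vehicle variation. Otherwise, reduce oxidation too, for example by comparing drug with vehicle in mice lacking the oxidase Nox2, before interpreting the monocytes.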